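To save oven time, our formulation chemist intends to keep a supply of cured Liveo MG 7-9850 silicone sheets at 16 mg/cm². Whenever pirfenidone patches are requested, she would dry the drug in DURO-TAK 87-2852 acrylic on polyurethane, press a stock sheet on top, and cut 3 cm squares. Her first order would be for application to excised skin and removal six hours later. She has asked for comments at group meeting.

She should spread the silicone as a liquid on each dried drug layer and cure it there. Stock sheets of this silicone, pressed onto this pirfenidone acrylic, get left behind when the patch is pulled away.

After an hour of drying at 80 °C, she should cool the acrylic, blend the silicone components 1:1, remove the bubbles, and knife-coat within half an hour. Curing takes 20 minutes at 80 °C, after which she can add a low-density polyethylene liner. Her 16 mg/cm² is a good target. She must stay above 10, since coats at or below that weight come off even when made this way. A few strips peeled from a glove will show whether the sheet is ready to cut.

A student at the meeting might ask, "Do we actually know why putting it on wet works?"

The reason is unsettled. The liquid may anchor itself by wetting the acrylic, or heating the two together may create the bond. Her revised process supplies both, so she should drop the stock sheets and coat each batch directly.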